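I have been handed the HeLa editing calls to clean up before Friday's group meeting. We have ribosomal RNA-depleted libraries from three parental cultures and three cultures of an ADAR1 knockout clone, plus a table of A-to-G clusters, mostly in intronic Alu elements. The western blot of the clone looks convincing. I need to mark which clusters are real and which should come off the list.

Ordinarily I would drop whatever survives the knockout, but that discards real editing. ADAR2 can sustain nearly half of clustered Alu editing, mainly in introns, even in non-neural cells. I need an ADAR1/ADAR2 double knockout. I will accept well-covered clusters whose G/(A+G) falls there by at least 85%, reject unchanged ones, and leave the rest ambiguous. Our present clone measures only ADAR1 dependence, so Friday's unexplained survivors stay unresolved. Labs report mixed residuals, so I will check ours by comparing the clone's A-to-G clusters with C-to-T noise.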